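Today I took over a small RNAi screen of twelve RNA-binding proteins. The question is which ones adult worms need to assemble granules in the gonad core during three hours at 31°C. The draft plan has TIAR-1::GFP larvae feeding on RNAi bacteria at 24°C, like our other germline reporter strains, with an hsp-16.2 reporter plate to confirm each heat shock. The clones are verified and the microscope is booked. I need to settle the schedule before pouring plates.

A hit will be a core without large granules, so my empty-vector animals must make them reliably. At 24°C they probably won't. That upbringing alone removes nearly all large core granules, and every clone could look like a hit. The reporter plate would still light up, and oocytes would still form granules.

The whole screen therefore moves to 20°C, with food, from hatching. I'll measure the incubator temperature and check that GFP stays visible, switching to endogenously tagged TIAR-1 if necessary.

That means plating L1s on Monday, picking mid-L4s on Wednesday, and heating 18–20 hours later. Sealed, seeded plates get their three hours in the 31°C bath, staggered so I can image each immediately. Matched plates stay at 20°C.

A heated and unheated pilot will fix my cutoffs for large, small and none. Perinuclear P granules don't count, and oocytes get their own column. Since support for the rearing effect is narrow, I'll add a warm-grown plate to that pilot. I'll call hits only when most heated empty-vector cores respond.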